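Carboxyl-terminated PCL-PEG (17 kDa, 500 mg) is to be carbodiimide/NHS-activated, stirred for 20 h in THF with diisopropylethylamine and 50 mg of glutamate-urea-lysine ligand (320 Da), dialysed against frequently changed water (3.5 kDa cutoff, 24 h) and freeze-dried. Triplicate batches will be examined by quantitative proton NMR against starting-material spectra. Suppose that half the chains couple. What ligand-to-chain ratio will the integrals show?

The reaction starts with about 29 µmol of polymer and 156 µmol of ligand, or 5.3 ligands per chain. Coupling half the chains leaves about 4.8 equivalents free. Since attached and free ligand give largely the same signals, retaining 2% of that excess would add about 0.1 to the ratio.

During dialysis, the polymer forms micelles and stays inside. Free ligand could persist by entering their cores, but it is a small, highly polar, charged molecule with little affinity for PCL. Any that remained undissolved in THF will dissolve in water, and at 320 Da it passes readily through a 3.5 kDa membrane. Frequent changes over 24 hours should leave well under 2%. Freeze-drying then preserves the ratio, and losses of bulk polymer affect yield rather than composition.

In the spectrometer, a solvent that dissolves both blocks, such as DMSO-d6, avoids the suppressed PCL signals of aqueous micelles. Ligand peaks will be weak and partly overlapped, so integration should use resolved signals identified from the starting spectra, such as the urea protons near 6.3 ppm.

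The integrals should show about 0.5 ligand per chain, within the modest precision of end-group analysis, and this will reflect attached ligand.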